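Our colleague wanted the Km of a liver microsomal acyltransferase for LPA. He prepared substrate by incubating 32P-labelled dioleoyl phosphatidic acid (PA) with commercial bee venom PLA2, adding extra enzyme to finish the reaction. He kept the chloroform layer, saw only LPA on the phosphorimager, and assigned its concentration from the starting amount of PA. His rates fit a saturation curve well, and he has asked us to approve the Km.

The Km should wait until the substrate concentration has been measured. Bee venom PLA2 preparations can turn some LPA into monoolein, probably through contaminating phosphatase. Any released label went out with his aqueous layer, while the unlabelled monoolein stayed in his substrate. Overstating every concentration by the same factor inflates Km without spoiling the fit.

The evidence for this side reaction is qualitative, and the phosphatase has not been isolated, so he cannot borrow a correction factor. He should proceed as follows.

1. Run a pilot time course with the same lot and a no-enzyme control. Include backbone-labelled or sn-1-labelled PA if available, so dephosphorylated products remain detectable.

2. Count the input and both layers. Separate aqueous LPA from inorganic phosphate by chromatography or butanol re-extraction.

3. Calculate f = (phosphate counts in the digest − phosphate counts in the control) / input counts. Provided all PA passed through LPA, each mole leaves 1 − f moles of LPA, f of monoolein and one of oleic acid before extraction losses.

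4. Run the extract in hexane/diethyl ether/acetic acid, about 60:40:1, with monoglyceride, diglyceride and fatty acid standards, and stain with primuline. Phospholipid solvents crowd these lipids at the front. Diglyceride would suggest that PA is losing phosphate too.

5. If monoolein builds up, use less enzyme, a shorter incubation or a purer preparation. For kinetics, isolate the LPA by preparative TLC and confirm it by staining. An oleic acid control would leave any effects of monoolein untested.

6. Determine the recovered LPA by phosphate assay, or divide its counts by the starting PA's decay-corrected specific activity, which the surviving LPA retains.

The last step matters most for his concentration axis, and he can apply it to the leftover stock today. It cannot correct for interference by other lipids, so the reported Km should come from purified substrate.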